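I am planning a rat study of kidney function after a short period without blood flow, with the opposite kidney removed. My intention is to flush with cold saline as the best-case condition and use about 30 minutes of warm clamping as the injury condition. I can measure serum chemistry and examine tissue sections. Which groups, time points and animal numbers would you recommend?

Your conditions may rank in reverse. Thirty minutes of warm clamping is mild, with recovery under way by day 3, while cold saline can raise peak creatinine and prolong necrosis through day 5.

1. Make your low-injury flush a preservation solution, such as HTK, at 4 °C. Cooling helps with this fluid, whereas saline is similarly damaging at 4 and 15 °C.
2. Run both fluids at both temperatures, alongside shams, clamping alone, and vessel incision and repair without flushing. Match all ischemia times.
3. Pilot the day 1 creatinine difference, d, and standard deviation, s. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05.
4. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis on those postoperative days, expecting the clearest separation on days 3–5.
5. Confirm that shams stay normal and clamp-only rats recover.

The evidence comes from male rats and brief ischemia, and other laboratories' findings are mixed, so use your pilot to check the ranking.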